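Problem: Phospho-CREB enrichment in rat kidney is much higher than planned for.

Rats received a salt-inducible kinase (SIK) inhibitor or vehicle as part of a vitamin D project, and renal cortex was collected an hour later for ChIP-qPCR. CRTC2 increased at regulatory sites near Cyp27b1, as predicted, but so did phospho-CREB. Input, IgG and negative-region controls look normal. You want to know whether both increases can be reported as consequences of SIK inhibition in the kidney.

Possible cause: The compound may have raised parathyroid hormone (PTH). Inhibiting SIKs frees CRTC2, whereas PTH also drives CREB phosphorylation through protein kinase A. In mice, YKL-05-099 can raise PTH and produce a phospho-CREB response as large as a hormone injection does. Technical ChIP controls cannot detect this.

Remedy:

1. Assay serum PTH and the opposing hormone FGF23 from 30 minutes to 24 hours after dosing, including one and three hours. Normal calcium and phosphate do not exclude a surge.
2. Find a structurally unrelated inhibitor that leaves PTH flat. SK-124 is a candidate.
3. Repeat both immunoprecipitations with each drug, matched vehicles and injected PTH. Time the PTH harvest separately, starting near 30 minutes.
4. Provided both drugs recruit CRTC2, regard shared changes as probably on-target. Regard those confined to PTH and the PTH-raising drug as probably indirect.
5. Block the PTH receptor, which should remove only the indirect changes.

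Limits: The hormonal explanation is correlative, and laboratories differ on whether SIK inhibitors raise PTH. Let your own serum series decide whether it applies to rats.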